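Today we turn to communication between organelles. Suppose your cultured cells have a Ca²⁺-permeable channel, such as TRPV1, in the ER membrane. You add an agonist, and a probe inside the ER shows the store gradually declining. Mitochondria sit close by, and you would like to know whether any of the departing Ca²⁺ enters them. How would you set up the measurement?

Your most consequential decision is the sensor. The ratiometric probe 4mtD3cpv is attractive because ratios resist artifacts. But SERCA opposes a slow leak, so matrix Ca²⁺ may hardly exceed its resting 0.1 µM, and this probe, with a Kd around 0.6 µM, can stay flat. Choose mito-R-GECO1, reported at about 0.14 µM. To judge other candidates, calculate occupancy as Cⁿ/(Kdⁿ + Cⁿ), with C the free Ca²⁺ and n the Hill coefficient. You want a steep change just above rest and a wide dynamic range.

Transfect 48 hours ahead. Working at room temperature in Ca²⁺-free buffer containing 1 mM EGTA, take an RFP image every 5 seconds. Establish a baseline, then apply agonist for several minutes. For resiniferatoxin, titrate against your ER probe and be prepared to reach 10 µM. Avoid preincubation, because by 30 minutes the rise can have reversed and ER–mitochondria contacts diminished. Close with 1 µM ionomycin to show that the sensor works and stores remain.

For each cell, subtract background and compute (F − F₀)/F₀, where F₀ is the baseline. Compare with vehicle at matching times, and report what fraction of cells respond.

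Now come the controls. Give separate coverslips 100 µM ATP, remembering that a sensor can detect this burst and still miss a leak. Before believing a negative, confirm ER release and try a more sensitive probe. Pretreat with 10 µM 5′-iodoresiniferatoxin, expecting it to block most release, and test it alone because it can lower the matrix signal. Use knockdown to address off-target effects. Monitor matrix pH, since alkalinization brightens R-GECO1. Do not be discouraged if cytosolic Fura-2 barely moves.

Finally, the evidence here is narrow, pH effects have not been excluded, and published affinities vary, so compare sensors in your own cells. For large releases or overload, return to lower-affinity probes to avoid saturation.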